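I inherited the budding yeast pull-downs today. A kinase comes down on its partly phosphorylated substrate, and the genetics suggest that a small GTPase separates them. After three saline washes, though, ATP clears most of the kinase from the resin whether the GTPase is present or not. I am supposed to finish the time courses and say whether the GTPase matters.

Those washes worry me. They could have stripped the ADP left by catalysis, letting ATP skip a slow exchange step that the GTPase controls. Before blaming a missing yeast protein, I'll incubate half the resin with 10 µM ADP and 10 mM MgCl₂, extending the incubation until ATP-only release stops decreasing. With no further wash, both halves get 100 µM ATP with or without active GTPase, keeping ADP equal across loaded tubes. If loading makes release depend on the GTPase, it matters. This is untested for our kinase, and proving faster exchange would require measuring ADP dissociation.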